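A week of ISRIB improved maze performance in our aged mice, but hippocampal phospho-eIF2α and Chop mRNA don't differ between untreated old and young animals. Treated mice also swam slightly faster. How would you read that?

I'd read it as a performance benefit that doesn't yet establish better memory or reversal of an age-related stress response. There are three explanations, in the order I'd check them.

1. Faster swimming shortened escape latency. Reanalyse your tracks for path length, probe-trial proximity to the platform and wall hugging, plus visible-platform trials if you have them. If only latency improves, suspect motor or motivational effects.
2. ISRIB improved memory without correcting an ageing defect. It can enhance learning in healthy young rodents, so compare young and old mice, each with vehicle or drug. A larger benefit in old mice would support age specificity.
3. Your markers missed a real difference. Bulk tissue dilutes cell-specific changes, and phospho-eIF2α is sensitive to handling and dissection delay. Mild, chronic activation can also leave phospho-eIF2α, Chop and other ATF4 targets looking unchanged in cultured cells, and might in hippocampus. Try ATF4 protein and staining by cell type, though a strong positive control only shows that large responses are detectable. If those are flat, consider ribosome profiling for increased Atf4 translation relative to its mRNA, which ISRIB should reverse.

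ISRIB acts on eIF2B, downstream of the phosphorylation, so phospho-eIF2α needn't fall in treated mice either. Puromycin incorporation or ATF4 would be more informative about drug action. If the tracks remain ambiguous, use object location memory next, which depends less on speed.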